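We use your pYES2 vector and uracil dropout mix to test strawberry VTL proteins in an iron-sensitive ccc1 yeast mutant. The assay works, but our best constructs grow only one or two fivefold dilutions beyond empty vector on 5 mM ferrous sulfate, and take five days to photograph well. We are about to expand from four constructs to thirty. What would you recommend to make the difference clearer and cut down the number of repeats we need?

I'd optimise the iron concentration before scaling up, because five days suggests that 5 mM is also inhibiting your rescued cells. Test empty vector, your best construct and a positive control such as AtVIT1 on 0, 2, 3, 4, 5 and 7 mM. Choose the lowest concentration that suppresses the empty vector.

Induce before spotting, so that the transporter is present when the cells meet the iron. Grow overnight in uracil dropout medium with 2% raffinose, add 2% galactose for four to six hours, and spot onto 2% galactose plates without glucose. Match cultures to an OD600 of 0.5 and use 5 µl spots. Threefold dilutions will resolve modest differences better.

For consistent plates, add freshly dissolved ferrous sulfate and about 1 mM ascorbate to agar at 55 °C, keep the pH the same between batches, and use them within a day.

Check your strain background too, since some VTLs rescue ccc1 in DY150 (a W303 derivative) but not in BY4741. If yours is BY4741, DY150 may give a clearer difference, though that isn't certain, so compare your four constructs in both before expanding. Retest any BY4741 negatives in DY150.

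For thirty constructs, array three independent transformants each in 96-well plates and spot onto two iron concentrations plus a plate without added iron, with both controls on every plate. Then repeat only the hits and borderline cases.

A modest rescue may be all some VTLs give. If constructs grow poorly on galactose alone, try a weaker promoter. If you need to rank them, liquid growth curves are more sensitive than spots.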